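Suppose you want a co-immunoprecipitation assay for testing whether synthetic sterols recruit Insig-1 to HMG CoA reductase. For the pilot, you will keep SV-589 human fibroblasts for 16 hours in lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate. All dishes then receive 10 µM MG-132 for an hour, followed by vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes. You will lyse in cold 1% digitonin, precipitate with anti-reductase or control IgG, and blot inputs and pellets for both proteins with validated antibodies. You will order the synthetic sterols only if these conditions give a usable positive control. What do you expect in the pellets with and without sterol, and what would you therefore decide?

Sixteen hours in lipoprotein-poor serum with compactin should leave these fibroblasts with abundant reductase, and 50 µM mevalonate is too little to restore their sterols. Bait should therefore be plentiful. The Insig-1 band in the pellet, however, will reflect how much Insig-1 exists, how much reductase is captured and what survives washing, as well as recruitment.

Insig-1 supply is the first concern, because the protein turns over quickly in depleted cells and sterol stabilizes it. That could leave nothing to detect, or make increased abundance look like increased binding. But depletion also drives its transcription through SREBP, and the hour in MG-132 should let the protein accumulate in every dish before sterol arrives. Another 45 minutes is little time for falling transcription to reverse that.

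Sterol could also hide the interaction by destroying the bait. MG-132 should largely prevent this, although some reductase may become a ubiquitinated smear or be extracted from the membrane. Scap will compete for Insig-1, but is unlikely to take it all when reductase is so strongly induced.

Incompletely dissolved membrane could carry Insig-1 down as a mere neighbor of reductase, which control IgG would not reveal. Cold 1% digitonin with normal clarification should disperse membranes while preserving such complexes, and carryover has little reason to depend on sterol. Antibody light chain runs near the smaller Insig-1 form, but would appear in the IgG lanes too. Accumulated Insig-1 might bind somewhat without added sterol, though after overnight depletion I doubt that this would saturate the response.

I expect similar amounts of reductase in both specific pellets, with faint or absent Insig-1 after vehicle and clearly more after 25-hydroxycholesterol. The IgG pellets should contain essentially neither protein. I would run the pilot as written and plan on ordering the synthetic sterols, placing the order once the blot shows that Insig-1 per unit of precipitated reductase rises by more than any change in its input. I am fairly confident of the direction, and less sure of the band strength with endogenous proteins.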